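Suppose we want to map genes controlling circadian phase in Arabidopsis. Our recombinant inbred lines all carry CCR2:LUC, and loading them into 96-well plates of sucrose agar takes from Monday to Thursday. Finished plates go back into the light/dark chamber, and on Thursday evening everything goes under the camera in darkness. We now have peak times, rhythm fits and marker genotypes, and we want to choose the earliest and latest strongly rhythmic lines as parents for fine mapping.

Most people would rank the lines and cross the extremes. But cycles spent in wells can weaken rhythms and delay peaks by approximately an hour each. Monday's lines may look three hours late, so you could be choosing parents by loading day.

Before crossing, measure again in manageable batches, staggering sowing so that each is loaded late on day six and recorded from that dusk. Report failed fits, and give each a relative amplitude error of 1 when averaging. Otherwise, a line with a few good traces could pass as strongly rhythmic.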